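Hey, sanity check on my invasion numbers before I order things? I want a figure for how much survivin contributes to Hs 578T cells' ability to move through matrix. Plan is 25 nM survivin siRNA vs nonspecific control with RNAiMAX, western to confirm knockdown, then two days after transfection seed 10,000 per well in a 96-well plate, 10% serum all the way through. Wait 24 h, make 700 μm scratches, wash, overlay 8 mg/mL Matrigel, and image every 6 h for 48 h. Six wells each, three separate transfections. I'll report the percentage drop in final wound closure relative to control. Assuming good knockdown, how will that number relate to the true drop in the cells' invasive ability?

A scratch under Matrigel closes through both cell movement and cell division, and in 10% serum your controls will keep dividing. Survivin is part of the chromosomal passenger complex as well as an apoptosis inhibitor, so good knockdown causes failed divisions, large multinucleate cells and often death.

Could that be enough to matter? You scratch three days after transfection and finish at five. Seeding equal numbers on day two still leaves controls roughly two doublings to pull ahead, so knockdown wells could end up with severalfold fewer cells. They will probably be sparser at scratching too, and only that arm bears the loss.

Your percentage will therefore probably overstate the drop in invasive ability, and could be sizeable even if there is no true drop. I'd scratch earlier, at matched confluence, block division in both arms with mitomycin C, and read out within 12 to 24 h. Measure live cell numbers and caspase activity alongside, since mitomycin won't prevent death, and track individual viable cells through the gel before assigning survivin a figure.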